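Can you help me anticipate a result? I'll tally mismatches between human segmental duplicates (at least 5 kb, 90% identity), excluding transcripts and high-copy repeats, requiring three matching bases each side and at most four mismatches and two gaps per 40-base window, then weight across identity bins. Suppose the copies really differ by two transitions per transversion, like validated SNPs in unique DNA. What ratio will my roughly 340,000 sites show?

The detail that stands out is the allowance of two gaps per window, because a misplaced gap can create false mismatches. Randomly paired bases give about one transition per two transversions, so these would pull your ratio down.

They would have to be common to matter, though. If 1% of your sites were false, a true ratio of 2.0 would fall to about 1.97. Reaching 1.8 would take roughly 7%, or 24,000 sites. That is implausible with this filter. Long alignments at 90% identity or better are firmly anchored, high-copy repeats are excluded, and three matching bases on each side remove most ambiguous positions beside gaps. Misaligned stretches will also seldom manage four or fewer mismatches in 40 bases.

Counting error on 340,000 sites is roughly ±0.015 at 95% confidence, somewhat more after weighting and allowing for shared loci. Weighting should barely move the estimate if the bins have similar spectra.

Expect a ratio close to 2.0, with about 227,000 transitions and 113,000 transversions, essentially matching the SNPs.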